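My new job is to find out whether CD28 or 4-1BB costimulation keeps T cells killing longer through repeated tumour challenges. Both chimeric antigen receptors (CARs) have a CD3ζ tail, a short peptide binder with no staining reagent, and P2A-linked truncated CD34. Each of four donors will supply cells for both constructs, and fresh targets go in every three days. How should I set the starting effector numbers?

Donor variation is the obvious worry, but every donor contributes to both arms, so I can compare within pairs.

What bothers me more is that the thing I can count isn't the thing that does the work. An early sign of success stays reassuring even when a further requirement fails. In Arabidopsis repair mutants, chromosomes can look whole in the first meiotic division and fall to pieces in the second, probably because sister chromatids had been holding the fragments in place. Scoring early exaggerates repair.

CD34 would be my intact-looking chromosome. It shows transduction, but the CAR still has to accumulate. If one doesn't, I'll overcount its effectors and blame its costimulatory domain for the poor killing. One of two near-identical constructs can give good CD34 staining with hardly any CAR. The evidence is thin and the cause unknown, so I can't guess whether either of mine will.

I'll therefore blot before normalizing. Around day five, I'll lyse five million cells per construct, plus donor-matched untransduced cells, run equal protein on a reducing gel, and probe for cytoplasmic CD3ζ. The CAR should run above the endogenous 16 kDa band. I'll divide its signal by the loading control and then by the CD34-positive fraction. A faint or missing band means sequencing the plasmid and retesting without the marker cassette. If the values are comparable, I'll equalize CD34 percentages with untransduced cells and set effector numbers from CD34-positive counts.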